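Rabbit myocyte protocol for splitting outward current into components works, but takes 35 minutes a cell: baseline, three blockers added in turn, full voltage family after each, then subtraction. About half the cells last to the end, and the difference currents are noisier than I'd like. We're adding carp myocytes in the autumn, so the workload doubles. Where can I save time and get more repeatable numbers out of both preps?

Replace the full families with one test step and tail, repeated every 10 to 15 seconds during wash-in, and move on at plateau. With local perfusion, that should roughly halve the time. Keep full families for a subset.

Much of the noise is probably drift between subtracted traces, so average five sweeps immediately before and after each block, reject cells whose series resistance shifts over 20%, and run a few vehicle controls. If IKs runs down, measure it first or use perforated patch.

In rabbit, an inactivating prepulse can isolate Ito and save you one drug. Carp will probably show mainly IKr and little Ito, so pilot the full sequence on a few cells and drop what adds nothing. If you use JNJ303 for IKs, cross-check with chromanol 293B in that pilot, since JNJ303 barely blocks the zebrafish channel and might miss the carp one too. If losses persist, use one blocker per cell.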